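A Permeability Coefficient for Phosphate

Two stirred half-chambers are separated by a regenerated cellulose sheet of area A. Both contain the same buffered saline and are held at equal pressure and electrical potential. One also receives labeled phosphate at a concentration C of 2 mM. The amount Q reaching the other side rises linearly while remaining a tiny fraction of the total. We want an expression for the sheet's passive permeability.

Steady flux is J = (dQ/dt)/A. In living epithelium, it can contain two terms, Vmax·C/(Km + C) + P·C. The first may remain large at saturation, which is why intestinal work needs a reversed gradient to isolate P.

Cellulose has no cells or carriers, so Vmax is zero. With no voltage or pressure difference, only diffusion remains, giving J = P·(C − Cr), where Cr is the receiver concentration. Because Cr is negligible, P = (dQ/dt)/(A·C). The single direction already measured is sufficient.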